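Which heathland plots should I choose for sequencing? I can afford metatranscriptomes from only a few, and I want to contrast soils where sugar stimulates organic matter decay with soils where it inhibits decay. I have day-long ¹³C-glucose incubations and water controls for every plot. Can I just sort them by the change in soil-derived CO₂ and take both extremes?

Your "inhibited" group could include stimulated soils, because microbes living on glucose may respire less native carbon while mining organic matter for nitrogen. Before choosing, rerun with matched ¹⁵N pool dilution jars. Add about 3 mg ¹⁵NH₄⁺-N per kg and measure ammonium-N (M) and atom% excess (E) initially and within a day. Calculate gross mineralisation as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). Pick plots where both fluxes shift the same way against controls, and class those that disagree as decoupled. Evidence across soil types is sparse, so pilot a few plots first.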